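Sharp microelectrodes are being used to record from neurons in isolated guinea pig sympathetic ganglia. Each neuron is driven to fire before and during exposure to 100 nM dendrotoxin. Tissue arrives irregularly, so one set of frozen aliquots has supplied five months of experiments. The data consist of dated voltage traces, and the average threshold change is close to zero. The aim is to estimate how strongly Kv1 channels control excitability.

Start with what produces one measured difference. Let E be the threshold change under full block, and let b be the fraction of sensitive channels actually blocked. Let ΔV be the change in interspike voltage, and let s describe how depolarization raises threshold through sodium channel inactivation. As a rough linear approximation,

measured change = bE + sΔV + noise.

Averaging cells reduces only the noise. A mean near zero can therefore reflect a small E, a small b, or cancellation between terms, whichever electrode is used.

The most important unknown is b, because it can erase any effect. The nominal concentration does not fix it, since correctly prepared frozen dendrotoxin may weaken within weeks. Calculate stock age for every trace and plot the effect against it. Decline suggests falling b, although a flat plot from exclusively old stock says little. Then deliver the same batch through the same perfusion system to a known responder, such as large deep cerebellar nuclear neurons, whose threshold should fall. Active leftovers support the earlier data. Inactive leftovers cannot reveal when b fell, so repeat with fresh, tested toxin, setting exclusions beforehand and finishing in about four weeks. No decay curve underlies that limit, so age cannot be used to calculate a correction.

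Next remove sΔV. Because E may be only −1.5 to −4 mV, a modest positive term can cancel it. Block fast synaptic transmission, which is nicotinic here, and note any spontaneous firing without current. Then adjust steady current to match the control interspike voltage, making ΔV zero.

Reduce the noise by averaging at least 50 peak-aligned spikes per condition and reading threshold at 10 V/s. Since threshold captures only part of excitability, also measure maximum sustained rate over the final 200 ms of increasing one-second steps, and inspect individual cells for opposing changes.

With activity demonstrated and voltage matched, the mean approximates E, and confidence intervals excluding meaningful effects imply little somatic contribution. Without those conditions, report the values and stock ages as inconclusive.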